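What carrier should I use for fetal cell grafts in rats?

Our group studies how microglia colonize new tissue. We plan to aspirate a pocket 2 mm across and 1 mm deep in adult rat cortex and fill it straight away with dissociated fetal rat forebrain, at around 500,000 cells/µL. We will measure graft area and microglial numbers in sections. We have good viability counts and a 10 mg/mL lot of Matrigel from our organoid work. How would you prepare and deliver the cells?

What stands out is that you are putting a nearly packed suspension into a small space with walls. An organoid dome must stand by itself, hence the familiar advice to use at least 3-4 mg/mL protein, often as 50% Matrigel or more. Your graft may get enough support from the pocket and the cells, although that explanation has not been tested.

In comparable mouse cavities, the starting point is Matrigel and medium at 1:4, which would be 2 mg/mL for you. It gels well enough to retain the cells. Stronger mixes such as 1:2 and 1:3 tend to fill unpredictably and leave spaces at the host boundary, which your microglia need to cross. A weaker 1:5 mix tends to yield less tissue, possibly with a better vessel supply.

Even in mice the evidence is modest and varies by lab, and rat cells need their own titration. I would do it this way.

1. Make cold carriers at 1:3, 1:4 and 1:5, record their protein concentrations, and resuspend at the same cell density in each.
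2. Keep supplements identical. The mouse carrier includes 20 ng/mL VEGF and methylprednisolone, with uncertain individual benefit. Bear in mind that the steroid can affect microglia.
3. Flush each pocket until bleeding has ended, generally within 5-20 minutes.
4. Pipette in π × radius² × depth, which is 3.14 µL, and replace what the tissue absorbs. About 0.5 µL is a first estimate.
5. Cover with glass after 10-30 minutes of gelling. Be patient if it is still fluid early on.
6. Two weeks later, examine area, rat-to-rat variability, boundary gaps and uniformity. Judge vessel density separately against the unoperated hemisphere.

Where a mix solidifies but fails to meet the walls, try lowering the Matrigel fraction before raising it.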